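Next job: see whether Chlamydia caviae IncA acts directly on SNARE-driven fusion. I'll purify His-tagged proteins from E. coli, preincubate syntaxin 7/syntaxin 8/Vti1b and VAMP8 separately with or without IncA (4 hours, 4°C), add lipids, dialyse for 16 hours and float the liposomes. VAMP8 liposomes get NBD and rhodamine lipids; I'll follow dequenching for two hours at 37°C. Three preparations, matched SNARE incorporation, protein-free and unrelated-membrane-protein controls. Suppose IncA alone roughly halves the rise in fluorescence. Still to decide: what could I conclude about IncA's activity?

If this result turned out to be misleading despite good controls, I would look first at reconstitution. IncA is present while the liposomes form, so it could change their size or the fraction of SNAREs facing outward, which matched incorporation would not reveal. To explain your result, it would have to do something like halve the accessible SNAREs, while the unrelated membrane protein did nothing similar. That is possible but unlikely at comparable protein loads, and a protease accessibility check would address it cheaply. If IncA instead binds SNAREs during preincubation and keeps them from pairing, that is the activity you are looking for.

The other route to error would be that liposomes lack the regulators and native membranes of a cell. Those could change the size or importance of the effect during infection, but they would not overturn an answer about direct action. Their absence is what lets you attribute the effect to IncA without an intermediary host factor.

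You could therefore conclude that C. caviae IncA directly inhibits membrane fusion driven by syntaxin 7, syntaxin 8, Vti1b and VAMP8 in a reconstituted system, reducing the lipid-mixing signal by about half over two hours at the IncA-to-SNARE ratio used. Normalize to the detergent maximum, subtract the protein-free background and state which liposomes carried IncA. The result supports a role in protecting the inclusion from endosomal fusion, while that role in infected cells and the precise step blocked remain separate questions.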